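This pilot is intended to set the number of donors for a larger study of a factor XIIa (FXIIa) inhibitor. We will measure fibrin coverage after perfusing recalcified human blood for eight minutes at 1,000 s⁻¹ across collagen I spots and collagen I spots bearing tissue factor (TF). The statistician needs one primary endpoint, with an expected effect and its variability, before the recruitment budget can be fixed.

The provisional endpoint will be the absolute fall in fibrin coverage on collagen/TF. Powering on plain collagen would mean sizing the study around a signal close to background. In this assay the FXIIa blocker corn trypsin inhibitor (CTI) takes away more fibrin where TF is present, so that surface cannot be presumed independent of FXIIa.

Because the finding is not uniform across laboratories, we will verify it first. About three donors will give blood into citrate with and without 40 µg/mL CTI, for duplicate runs over both spots. We will ask whether the loss on TF exceeds the loss on collagen by more than duplicates differ.

Our inhibitor need not match CTI, so it will have its own pilot arm, also dosed at collection. For each donor we will record the baseline and calculate untreated minus treated coverage. The standard deviation of those differences, taken conservatively given the small pilot, and the smallest worthwhile reduction will enter a paired power calculation.

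Unless the verification contradicts this choice, recruitment will be sized on collagen/TF.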